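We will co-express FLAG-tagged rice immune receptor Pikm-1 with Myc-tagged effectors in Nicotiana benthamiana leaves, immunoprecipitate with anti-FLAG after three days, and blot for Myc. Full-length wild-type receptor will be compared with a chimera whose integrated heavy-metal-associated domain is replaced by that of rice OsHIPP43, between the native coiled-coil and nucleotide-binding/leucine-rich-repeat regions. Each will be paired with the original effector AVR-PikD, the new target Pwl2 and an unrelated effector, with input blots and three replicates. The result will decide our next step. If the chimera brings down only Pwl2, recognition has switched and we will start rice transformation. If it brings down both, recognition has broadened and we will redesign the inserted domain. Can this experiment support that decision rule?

Your controls cover the usual worries about the pull-down. Inputs will reveal an effector that failed to accumulate, the unrelated effector tests for a generally sticky receptor, and wild-type Pikm-1 provides both a positive control with AVR-PikD and a background comparison for Pwl2. You should therefore get an interpretable answer about association.

Your rule, however, treats association as recognition, which means triggering immunity. Pikm-1 is a sensor that signals through its helper, Pik-2, and your design includes neither the helper nor a signalling readout. Whether that matters depends on whether either result could send you the wrong way.

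Suppose the chimera brings down both effectors. This is plausible, because AVR-PikD naturally targets rice heavy-metal-associated proteins, the family from which your insert comes. With both partners overexpressed, an interaction too weak or wrongly positioned to activate the receptor could still give a reproducible band, and the unrelated effector would not expose it. You might then redesign a receptor that already responds only to Pwl2.

Now suppose it brings down only Pwl2. The integrated domain also helps control activation, so replacing it could give a receptor that binds without signalling, or one that fires without any effector once its helper is present. Either could produce exactly the blot you hope for and cost you months of rice transformation.

So the experiment cannot support the rule in either direction. Base the decision on a cell-death assay in N. benthamiana, keeping the co-immunoprecipitation as supporting evidence. Co-express each receptor and effector with the Pik-2 allele your rice plants will carry, using Pikm-1, Pikm-2 and AVR-PikD as the positive control. Include the chimera and helper without effector, since death there would mean autoactivity that needs fixing first. If that control stays healthy, all effectors accumulate and only Pwl2 triggers death with the chimera, start transformation even if AVR-PikD co-precipitates. Call recognition broadened only if both effectors trigger death.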